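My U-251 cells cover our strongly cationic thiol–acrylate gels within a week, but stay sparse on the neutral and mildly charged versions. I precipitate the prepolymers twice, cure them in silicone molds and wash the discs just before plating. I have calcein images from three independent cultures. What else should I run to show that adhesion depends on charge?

Dialyze the finished discs for several days in plenty of water, replaced daily, and compare them with discs washed as usual. Precipitating prepolymers cannot remove what curing leaves unbound. Such leftovers probably impede attachment while strong charge compensates, which can create a gap of around tenfold. Include every formulation, match the disinfection and plate everything together. On day 7, divide cationic by neutral live density for each treatment. If the neutral gels catch up, your cells can do without charge. Support comes from just one system, so let this comparison decide.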